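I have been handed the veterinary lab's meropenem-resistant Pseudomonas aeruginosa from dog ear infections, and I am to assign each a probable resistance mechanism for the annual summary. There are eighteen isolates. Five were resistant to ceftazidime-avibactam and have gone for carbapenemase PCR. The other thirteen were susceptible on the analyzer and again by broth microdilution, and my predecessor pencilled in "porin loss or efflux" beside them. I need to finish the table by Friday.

Only the ceftazidime-avibactam-resistant isolates went for PCR, so nobody has looked for a metallo-β-lactamase (MBL) in the other thirteen. Avibactam does not inhibit MBLs, but they need zinc, and standard media apparently hold too little for some producers to show resistance. Both of our methods could share that weakness. In this species I should allow for up to about a tenth of carriers testing susceptible, though collections vary and I have no figure for dogs.

I will therefore get NDM, VIM and IMP PCR on all eighteen, and write "MBL not excluded" meanwhile.

A susceptible carrier could have a broken gene, so I must check activity before blaming zinc. I will incubate 10 µg meropenem disks for four hours in suspensions with and without 5 mM EDTA, then overnight on susceptible E. coli. Inactivation without EDTA, plus a zone at least 5 mm larger with it, indicates an MBL, although a serine carbapenemase can mask the difference. Inactive carriers will go for sequencing. Wherever I find an MBL, I will tell the vet that the susceptible result is unreliable.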